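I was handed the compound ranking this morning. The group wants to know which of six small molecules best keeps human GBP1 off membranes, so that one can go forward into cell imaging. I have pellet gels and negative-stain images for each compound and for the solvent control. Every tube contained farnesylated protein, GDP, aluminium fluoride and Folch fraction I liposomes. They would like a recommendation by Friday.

I doubt the solvent control had much binding to inhibit. Beside Folch vesicles, activated GBP1 mostly builds free discs and stacks, which pellet anyway, so I could be ranking effects on polymerisation. More charge from phosphatidylserine or PI(4,5)P2 won't help. I'll request repeats on brain polar lipid extract, or Folch plus 25% cholesterol, and rank only once the control shows fringed vesicles and rising protein-to-lipid FRET on activation. Other groups' experience is mixed, so I'll also check our Folch directly, including what lies between the vesicles.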